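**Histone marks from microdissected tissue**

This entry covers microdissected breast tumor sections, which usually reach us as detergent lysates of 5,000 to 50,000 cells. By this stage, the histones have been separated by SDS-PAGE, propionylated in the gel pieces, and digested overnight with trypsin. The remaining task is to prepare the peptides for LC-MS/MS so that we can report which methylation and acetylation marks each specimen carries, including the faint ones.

Label these peptides with **5% phenyl isocyanate (PIC) stock for 90 minutes**. The 1%, 60-minute recipe for solution digests leaves part of a gel extract unlabeled, so each peptide's signal is divided and faint marks can disappear. A longer incubation is not an established substitute for the stronger stock.

1. Extract the pieces with 50% acetonitrile, followed by 100%. Leave out formic acid, because it interferes with labeling.
2. Reduce the pooled extract to less than 3 µl and make it up to 9 µl with water. Add 1 µl of 1 M triethylammonium bicarbonate, which sets the reaction pH at 8.5.
3. Just before use, mix 5 µl of PIC with 95 µl of acetonitrile. Do this in the fume hood, since PIC is toxic when inhaled.
4. Add 3 µl to each sample and hold at 37 °C for 90 minutes. This is the essential change, supplying five times the usual reagent, or about 105 mM.
5. Acidify with 8 µl of 1% trifluoroacetic acid. Dilute the acetonitrile so that the peptides will bind, then desalt.
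6. Begin with a 50-minute gradient from 10% to 45% solvent B (80% acetonitrile, 0.1% formic acid), because the label makes peptides more hydrophobic.
7. Verify the reaction on expendable tissue carried through the same gel procedure, since these conditions rest on a single laboratory's experience. Set N-terminal PIC (+119.0371 Da) as variable, because a fixed setting hides failures.
8. For several abundant peptides, calculate labeled area ÷ (labeled area + unlabeled area). Use this only to compare preparations, as the forms ionize differently and short unlabeled peptides may be missed. If much remains unlabeled, check pH and reagent freshness before adjusting concentration and time separately.
9. Report coverage with the input in mind. About 1,000 cells suffice for many common marks, but full coverage of the H3K27/H3K36 peptide takes roughly 100,000, however good the labeling.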